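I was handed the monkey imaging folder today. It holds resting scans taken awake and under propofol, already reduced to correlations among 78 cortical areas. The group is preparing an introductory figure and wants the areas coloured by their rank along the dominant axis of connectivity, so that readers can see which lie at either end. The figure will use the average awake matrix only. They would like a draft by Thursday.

Do I need to vary the kernel and density widely? That matters when gradient range is compared between states on a coarse atlas, because normalized angle at 10% density can miss a contraction. Here I have one matrix from one state, and only the order of the areas goes into the figure. There is no difference in range to lose. I will run the usual diffusion map embedding with normalized angle, 10% density and alpha 0.5, rank the areas on the first gradient, and colour the surface.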